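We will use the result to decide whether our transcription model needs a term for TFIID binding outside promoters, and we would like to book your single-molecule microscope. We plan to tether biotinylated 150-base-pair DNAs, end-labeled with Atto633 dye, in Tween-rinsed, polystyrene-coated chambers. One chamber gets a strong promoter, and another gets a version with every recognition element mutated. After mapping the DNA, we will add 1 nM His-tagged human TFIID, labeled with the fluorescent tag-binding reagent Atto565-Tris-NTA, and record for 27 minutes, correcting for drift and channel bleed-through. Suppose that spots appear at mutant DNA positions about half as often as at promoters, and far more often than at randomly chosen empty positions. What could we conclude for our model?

Half the promoter frequency is a lot of binding for DNA with no recognition elements. Could it be chance overlap or optical leakage? The empty positions estimate accidental coincidence, and drift and bleed-through are corrected, so I accept that something is being recruited to those locations.

Is the mutant still a weak promoter? TFIID tolerates considerable sequence variation, and a long recording can let weak sites catch up once strong ones are filled. That could make one half an overestimate of the relative binding rate. Still, binding to degenerate sequence would be relevant outside promoters, so this alone would not undermine the proposed term.

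What else distinguishes a DNA position from an empty one? It has a biotin attachment, a free DNA end and an Atto633 molecule. The dye is meant only as a marker, but it is cationic and somewhat hydrophobic, and TFIID is a huge complex with many potential contact surfaces. Would a slight attraction matter? Binding energies roughly add, so an extra contact worth only two or three times the thermal energy could lengthen a fleeting DNA encounter about tenfold, turning it into a countable spot. On a fragment about fifty nanometers long, much of the DNA is within TFIID's reach of an end. Both templates share these features, whereas empty positions and ordinary chromosomal DNA lack them. Neither comparison separates their contribution from binding along the DNA.

I would conclude only that the labeled preparation associates with the tethered mutant construct, and would not add the term yet. I am confident the ambiguity is real, though unsure how much binding it explains. Include a short stub with the same dye, end and anchor, and test unlabeled mutant DNA whose positions are mapped by staining afterward. If binding persists without the dye and clearly exceeds binding to the stub, the term has reasonable support.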